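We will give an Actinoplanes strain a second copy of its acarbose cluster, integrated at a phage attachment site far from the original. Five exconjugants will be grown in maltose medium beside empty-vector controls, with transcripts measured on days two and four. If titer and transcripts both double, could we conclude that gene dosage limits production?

Your control removes the whole addition, so incidental benefits will be attributed to the intended one. Similarly, a digestive enzyme fed to deficient beetle larvae helps even when boiled, probably as food, so comparison with buffer overrates catalysis.

Your incidental change is location, which could raise both titer and transcripts and so overstate dosage. In Streptomyces, one relocated cluster can match two copies, though some labs find no gain. For Actinoplanes, this remains a suspicion to check.

Please delete the native cluster, confirm that acarbose disappears, and integrate one verified copy at the same attachment site. Ferment several clones alongside the rest. If they reach the two-copy titer, relocation suffices. If they stay at the empty-vector titer, your dosage conclusion is supported.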